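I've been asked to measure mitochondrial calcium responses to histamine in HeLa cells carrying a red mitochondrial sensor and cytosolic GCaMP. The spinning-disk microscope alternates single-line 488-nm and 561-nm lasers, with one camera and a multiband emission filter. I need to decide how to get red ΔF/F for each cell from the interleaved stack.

Could GCaMP be showing up in my red frames? The emission filter would pass it, so it comes down to what excites it. That worry arises with 565-nm LEDs whose extra peak near 425 nm can get past the excitation filter, and on such a rig I'd add a 450-nm longpass. Here the red frames are lit by a single 561-nm line. It contains no violet for a longpass to remove, and GCaMP barely absorbs at that wavelength. I'll split the stack, subtract background and calculate red ΔF/F in the normal way.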